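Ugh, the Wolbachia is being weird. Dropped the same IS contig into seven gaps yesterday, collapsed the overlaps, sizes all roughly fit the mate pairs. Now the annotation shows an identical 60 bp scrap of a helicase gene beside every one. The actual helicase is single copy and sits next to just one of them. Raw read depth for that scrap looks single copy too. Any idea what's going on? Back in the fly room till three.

Most likely your IS contig carries 60 bp of flank from the copy beside the helicase. The assembler collapsed the IS copies into one contig and ran on into that neighbour, so pasting it seven times copied the scrap too. Seven real copies would give about sevenfold depth, and 60 bp is too small for mate-pair sizes to catch.

The quickest check is to align the original contig to the helicase locus. The scrap should sit at one end, outside the IS boundary, usually marked by a terminal inverted repeat. If so, this is how I'd fix it when you're back:

1. Return to the scaffolds from before the merges, since collapsing the overlaps may have removed real flanking bases.
2. Trim the contig to the element itself, checking both ends. ISfinder helps with boundaries, as does the point where depth drops to single copy.
3. At each gap, collect reads anchored in the unique flanks, along with their mates, and assemble the two junctions separately for that site.
4. Insert the trimmed IS in the orientation those reads support, keeping the scrap only at the real helicase. Many IS families duplicate a few target bases on insertion, so take care not to collapse those short direct repeats.
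5. Remap and inspect all fourteen junctions. You want reads running from unique sequence into the IS without clipping. On yesterday's version, the six false sites should show clipped reads where the flank meets the scrap.

If a site still won't join cleanly, it may hold a different or truncated element. Leave it as Ns until you can PCR across it from unique flanks and Sanger sequence the product.

The IS contig is also a consensus, so individual copies may differ by a few bases. Correct those using reads whose mates anchor uniquely, and check any other repeat contigs you've pasted in for the same problem before reannotating.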